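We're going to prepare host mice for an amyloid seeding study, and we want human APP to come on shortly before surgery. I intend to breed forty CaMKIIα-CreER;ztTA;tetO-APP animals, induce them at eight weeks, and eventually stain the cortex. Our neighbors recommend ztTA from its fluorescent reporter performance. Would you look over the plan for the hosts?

Picking a converter by reporter performance is customary, but here it would leave your hosts with no detectable cortical human APP after tamoxifen. Replace ztTA with ROSA-LNL-tTA, which lifts total APP to two- to threefold endogenous with your driver and responder. Before breeding all forty, blot cortex from roughly four treated and four untreated triples, alongside positive and nontransgenic lysates. Use 6E10 to see human APP and Y188 to quantify the total. When the human band depends on tamoxifen and the amount meets your study's needs, produce the remaining hosts.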